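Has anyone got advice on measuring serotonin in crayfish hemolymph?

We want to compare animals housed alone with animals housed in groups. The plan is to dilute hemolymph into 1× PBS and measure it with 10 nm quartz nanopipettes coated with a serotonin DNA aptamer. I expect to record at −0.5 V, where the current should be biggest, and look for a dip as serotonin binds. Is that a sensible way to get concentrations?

I'd change both the voltage and what you look for. In PBS, this sensor responds on the low-current side, with the pipette positive relative to the bath, and serotonin pushes that current up. A dip is what the dopamine sensor gives, although the two targets have identical charge. At −0.5 V you may see no trend from a perfectly usable tip.

Start with PBS standards. Run the whole sweep from −0.5 to +0.5 V for several blanks and a broad dilution series. At +0.5 V, subtract the blank current from each reading and divide by the blank current.

Hemolymph goes beyond the conditions where that behavior is established, so check it in your samples. Spike pooled, diluted hemolymph at a few concentrations, keeping the salt level matched, and run a scrambled-sequence pipette alongside. Note the direction of the change and compare its size with unspiked drift at each polarity. If spikes do nothing, dilute further in case native serotonin is saturating the sensor.

Make +0.5 V your starting readout, and compare the housing groups once the spikes confirm it.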